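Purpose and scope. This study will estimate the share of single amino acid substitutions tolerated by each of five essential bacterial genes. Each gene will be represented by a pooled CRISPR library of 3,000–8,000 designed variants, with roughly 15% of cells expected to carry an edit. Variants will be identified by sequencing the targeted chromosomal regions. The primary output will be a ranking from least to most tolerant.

Tolerance will be called after about 15 generations of passaging in every library. Some edits detectable at recovery disappear during further growth, so recovery estimates run higher, and unequal losses could reorder closely spaced genes. Dropout largely levels off by this point for fabZ, lpxC and murA in E. coli SX43 in rich medium; the timing will be checked for our genes.

Independent libraries will be built to confirm agreement and sequenced after recovery, with coverage estimated from designed synonymous edits. An overnight expansion will supply generation zero and seed three cultures. OD600 will not exceed 0.5, and each transfer will carry at least 4 × 10^7 cells. Samples will be taken at 5, 10 and 15 generations, calculated as the sum of log2(final OD/starting OD) over passages.

Only chromosomal reads with both the substitution and its accompanying silent edits will count. Libraries will be subsampled to equal reads per variant. The fraction of edits with fewer than ten reads will be plotted against generations. A continuing fall in known lethal edits will prompt a trial of longer passaging, and widespread loss of synonymous edits will prompt a review of depth and bottlenecks.

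The primary measure will be the number of edits with a mean read count above zero at the shared endpoint, divided by the number designed. For variants with five or more starting reads, log frequency will be regressed on generations with inverse Poisson variance weights, and the modal slope subtracted. Survivors two or more standard deviations below zero will be flagged as impaired or still disappearing. Unexpected survivors, such as those at presumed catalytic residues, will be rebuilt individually before being described as functional.

The endpoint is a working convention whose accuracy for viability has not been shown to exceed that of early sampling. Because viable slow growers may drop out, absence will not be equated with lethality. Genes will be ranked on the endpoint fraction, with the drop since recovery reported for each.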